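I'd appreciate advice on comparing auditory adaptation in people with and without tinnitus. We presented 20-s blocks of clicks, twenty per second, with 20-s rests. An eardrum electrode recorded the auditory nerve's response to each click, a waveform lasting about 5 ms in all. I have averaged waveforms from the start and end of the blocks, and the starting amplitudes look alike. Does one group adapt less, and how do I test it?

Compare early with late directly. That comparison misleads when each response leaves an undershoot that overlaps later responses, as in block-design fMRI, where the post-block dip must be accounted for. Your waveform ends within about 5 ms and the clicks are 50 ms apart, so no tails accumulate.

Measure each amplitude from its preclick baseline and calculate 1 − late/early for every participant. Compare groups with Welch's t-test, reporting the confidence interval and the starting amplitudes. You can read a smaller fractional decline as less adaptation of the nerve response.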